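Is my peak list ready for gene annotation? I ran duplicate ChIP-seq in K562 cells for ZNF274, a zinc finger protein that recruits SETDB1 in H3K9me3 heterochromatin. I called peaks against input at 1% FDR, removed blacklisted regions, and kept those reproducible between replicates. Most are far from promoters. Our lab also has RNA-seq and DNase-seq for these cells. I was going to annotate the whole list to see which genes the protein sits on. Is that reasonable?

What matters here is that your protein lives in H3K9me3 heterochromatin. Yes, go ahead with the whole list.

I would answer differently for a factor or co-activator that occupies open DNA. With those, even a strict FDR can leave a sizable share of mostly distal peaks in closed chromatin, and these tend to fail validation. One then keeps only the peaks overlapping DNase-sensitive regions. That reasoning depends entirely on closed chromatin being an implausible place to find the protein.

For ZNF274, closed chromatin is exactly where real binding is expected. A lack of DNase signal is no evidence against a peak, and demanding overlap would throw away much of the biology you are after. Distance from promoters is unsurprising too, since this protein is known to occupy the 3' ends of zinc finger genes.

You have already applied the standard safeguards of input, blacklist, and replicate agreement. Intersect the peaks with gene bodies, note the nearest gene for any remaining ones, and confirm a few sites by ChIP-qPCR as you normally would.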